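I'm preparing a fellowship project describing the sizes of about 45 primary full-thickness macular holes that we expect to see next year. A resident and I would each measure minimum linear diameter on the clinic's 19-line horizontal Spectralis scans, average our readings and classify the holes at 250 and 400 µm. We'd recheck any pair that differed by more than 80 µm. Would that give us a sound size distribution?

Done that way, your distribution would sit about 50 µm lower than one from radial scans, with around nine of the 45 holes in a different class. You and the resident could agree closely and never notice, because you would both be reading the same slices.

Add a 24-section radial scan at each visit and center it on the hole manually. One workable arrangement is to give the other eye a fixation target, repeat any off-center acquisition and measure in the 1:1 µm display. Each of you should choose the section where the hole is widest and measure the narrowest gap within it, parallel to the pigment epithelium, leaving out any operculum. Label every value with its mode.

Keep your double reading. Differences of up to roughly 60 to 80 µm between readers occur with either pattern, and the less experienced reader will probably be less repeatable.

Save the rasters for any comparison with trials that used horizontal measurements, and build your size distribution from the averaged radial readings.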